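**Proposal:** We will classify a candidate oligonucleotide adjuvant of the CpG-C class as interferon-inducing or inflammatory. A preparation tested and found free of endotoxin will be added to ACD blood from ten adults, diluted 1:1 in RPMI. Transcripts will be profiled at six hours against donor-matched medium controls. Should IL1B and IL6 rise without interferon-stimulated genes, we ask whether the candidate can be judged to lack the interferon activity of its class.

**Review:** An inflammatory profile ordinarily raises the question of endotoxin, which the testing of this preparation already answers.

My concern is that the candidate is measured in one matrix and judged against a standard set in another. A transcriptional profile belongs to the ligand and its surroundings together, so a difference caused by the sample is easily credited to the molecule. The class's interferon activity is familiar from PBMCs, whereas this candidate will be assessed in whole blood. A perfectly typical member could be dropped as defective.

Standard CpG-C itself can give a mainly IL-1/NF-κB profile, lacking an interferon signature, in six-hour ACD blood. So can the TLR8 oligonucleotide ORN-8L, although the small molecules R837 and R848 induce interferon there. Altered oligonucleotide behaviour in plasma is one unproven explanation. The evidence is limited and laboratories disagree, so the authors should establish what happens in their hands.

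Please titrate the candidate beside a reference CpG-C in blood and PBMCs from the same donors. Include R848 and recombinant IFN-α to verify interferon production and responsiveness, and score the two gene sets separately. If both oligonucleotides induce interferon only in PBMCs while the blood controls work, suspect the matrix. Conclude that the candidate lacks activity only where it fails and the reference succeeds in the same preparation.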